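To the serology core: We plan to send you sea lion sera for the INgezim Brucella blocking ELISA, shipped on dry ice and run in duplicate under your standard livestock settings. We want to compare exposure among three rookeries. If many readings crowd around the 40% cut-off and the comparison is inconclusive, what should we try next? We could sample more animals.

Our standard settings were developed for other species, and this assay measures interference with binding, whatever its source. Under those circumstances, ordinary sample constituents can push negatives towards the threshold. More animals would not remove that bias, and all three rookeries could look more exposed than they are.

We only suspect this in sea lions. Dolphins do give false positives at 1:5 and 1:10, probably from nonspecific or cross-reactive blocking. For them 1:20 provisionally solves the problem, while 1:40 costs some true positives.

Your species needs its own titration, ideally before the survey. Send us sera from culture-confirmed sea lions, and from dozens of previously seronegative captive animals with neither wild contact nor compatible disease. We will test duplicates at all four dilutions, plot the inhibition, and look for the dilution that detects the most infected animals while leaving every known negative below 40%.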